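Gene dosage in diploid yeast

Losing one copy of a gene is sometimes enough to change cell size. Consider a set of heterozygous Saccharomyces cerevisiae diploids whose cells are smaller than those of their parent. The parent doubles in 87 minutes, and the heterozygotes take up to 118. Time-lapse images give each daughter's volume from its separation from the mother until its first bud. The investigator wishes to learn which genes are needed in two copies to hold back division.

The natural measure, volume added before budding, presumes that a slow cell waits until it has grown enough. In fact, equally sized newborns spend nearly the same time in G1 at doubling times from 86 to 124 minutes. Slower cells simply bud smaller, and so resemble cells short of an inhibitor. The quantity to compare is therefore time.

Collect at least 100 daughters per strain, omitting those born in the final 100 minutes. Take the birth sizes common to the central 80% of heterozygote and parent, and form ten bins of equal width. Subtract the parent's median G1 duration from the heterozygote's in each, then average. Combine the bins' rank-sum tests by Fisher's method, requiring P below 0.001 and an effect exceeding the variation among parental replicates.

A negative score accompanied by reduced gain suggests a dosage-sensitive inhibitor. Reduced gain alone indicates poor growth.

This reasoning assumes that mutations slow cells as poorer nutrients do. Verify that the parent's size-matched timing holds across carbon sources covering the relevant rates, and do not extend it to mothers or other species.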